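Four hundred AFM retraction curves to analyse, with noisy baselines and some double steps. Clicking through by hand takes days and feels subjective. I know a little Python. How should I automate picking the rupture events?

I would write a short script that finds sudden force jumps and judges each against that curve's own noise. Ruptures are fast and baseline wander is slow, so this copes with untidy baselines. NumPy, SciPy and Matplotlib are enough.

1. Load the retractions with afmformats, or export them as text. Convert to force and tip-sample separation, with adhesion negative, and keep the points in time order.
2. Fit a line to the final 20% of each curve, provided it has fully detached, and subtract it.
3. At each point, subtract the mean of the preceding window from the mean of the following one, so ruptures become positive peaks. Start with 10 points per window, keeping it shorter than the gap between your double steps.
4. Estimate the noise of this difference signal in the detached region with scipy.stats.median_abs_deviation, using scale="normal".
5. Run scipy.signal.find_peaks with height at five times the noise, a similar prominence, and distance at about one window. Exclude the contact region.
6. Measure each step by fitting short lines to the unsmoothed data on either side and taking their difference at the jump. Stop the fits short of neighbouring events, and flag pairs too close to resolve.
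7. Save the filename, position, step size and preceding slope for every event, plus a marked plot of every curve.

Tune the settings on about 30 curves you have picked by hand, check them on a fresh 30, then freeze them for all conditions. Running the detector on the non-contact part of your approach curves gives a handy estimate of false positives. Keep double steps labelled separately, because they can reflect multiple bonds and bias a single-bond analysis.

If your curves are mostly flat tether plateaus, change-point detection with the ruptures package may separate close steps better. For polymer or protein stretching, add a worm-like chain fit before each event. Your AFM software may also have batch step fitting, which is worth checking first.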